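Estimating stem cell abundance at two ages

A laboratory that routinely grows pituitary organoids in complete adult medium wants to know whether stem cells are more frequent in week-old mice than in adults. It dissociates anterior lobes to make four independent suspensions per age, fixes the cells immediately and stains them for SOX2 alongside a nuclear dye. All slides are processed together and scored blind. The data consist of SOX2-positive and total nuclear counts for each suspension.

Whether culture conditions can bias an age comparison depends on when the measurement is taken. If the outcome is organoid formation, rich adult medium inhibits the neonatal cells and conceals much of their advantage. Both ages then need parallel cultures in a base whose added factors are limited to RSPO1, EGF, a p38 inhibitor and cholera toxin.

Here the cells were fixed straight after dissociation. They never encountered the organoid medium, so it cannot have affected the counts, and the ordinary comparison of proportions is appropriate.

Divide SOX2-positive nuclei by total nuclei for each suspension, pooling its microscope fields to obtain a single value. Treat the suspension as the biological replicate, since fields from one sample are not independent. Display the four fractions for each age, and estimate the difference between the group means with a confidence interval. As with any immunostaining, set the positive threshold using a negative control and apply it consistently.

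A higher fraction in the pups can be read directly as a greater frequency of SOX2-positive cells among the cells recovered.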